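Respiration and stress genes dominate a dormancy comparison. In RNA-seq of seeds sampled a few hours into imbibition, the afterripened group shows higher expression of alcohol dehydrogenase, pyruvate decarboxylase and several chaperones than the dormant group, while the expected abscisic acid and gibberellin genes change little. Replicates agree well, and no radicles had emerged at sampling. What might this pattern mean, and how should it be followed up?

My best bet is that the afterripened seeds were relying more on fermentation, through oxygen shortage or storage damage. Alcohol dehydrogenase and pyruvate decarboxylase are classic hypoxia genes, and some chaperones respond alongside them. This could be real biology, with faster respiration depleting oxygen beneath the seed coat, but deeper water, crowding or slower harvesting could do the same. If the groups were imbibed months apart, suspect handling first. Replicates processed together share any artefact, so their agreement doesn't exclude it.

As for storage, drier or aged seeds can take up water differently and need more repair, so they may ferment while their mitochondria recover. A few months of warm afterripening can also leave RNA partly degraded, even in imbibed seeds that would germinate fully, which can distort poly(A) counts. The quiet hormone genes are less surprising, since those differences often emerge later or are confined to a few tissues.

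Start with your records and existing reads. Check whether imbibition, extraction or library dates coincide with treatment, and compare RINs and gene body coverage, where stronger 3' bias would suggest degradation. Consistently lower RINs in afterripened samples extracted alongside intact dormant ones suggest a treatment effect, so re-extraction is unlikely to help and adjusting for RIN can remove real signal. Then look at other hypoxia markers, such as class 1 phytoglobin and plant cysteine oxidases. A coordinated rise supports oxygen limitation, while a broad small heat shock protein response points toward temperature or storage stress.

Next, imbibe both groups side by side, ideally from one harvest, with the dormant portion kept dry at -20 °C. Use four replicate dishes with equal seed numbers and a measured water volume that leaves no standing film. Sample dry seeds and at about 3, 6, 12 and 24 hours, before radicle emergence, freezing immediately. Include deliberately submerged dormant seeds as a positive control. Run qPCR on the responsive genes plus NCED, CYP707A and GA3ox, and record water uptake and germination in parallel.

If the difference disappears, handling was the likely cause. If it is already present in dry seeds, look to storage or seed lot. If it develops during matched imbibition, measure oxygen consumption and test whether nicking the coat or raising oxygen removes it, before claiming a role in dormancy release. Persistence despite ample oxygen would fit recovery from storage.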